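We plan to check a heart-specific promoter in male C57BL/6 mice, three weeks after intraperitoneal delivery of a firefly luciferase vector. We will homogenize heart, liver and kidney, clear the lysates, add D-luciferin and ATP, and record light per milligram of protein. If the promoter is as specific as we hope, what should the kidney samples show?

Enzyme reporters in crude tissue can mislead when the host performs the same reaction and the assay only partly suppresses it. With placental alkaline phosphatase, for instance, mouse kidney can stay highly active after an hour at 65 °C and addition of L-homoarginine, so a silent promoter seems to be working there.

That requires a native enzyme able to generate the signal. You are measuring light from D-luciferin, which kidney phosphatases cannot produce, and mice have no luciferase of their own to suppress.

Expect kidney to read near the assay blank, with heart well above it. Use your normal procedure, and interpret a clear kidney signal as reporter expression.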